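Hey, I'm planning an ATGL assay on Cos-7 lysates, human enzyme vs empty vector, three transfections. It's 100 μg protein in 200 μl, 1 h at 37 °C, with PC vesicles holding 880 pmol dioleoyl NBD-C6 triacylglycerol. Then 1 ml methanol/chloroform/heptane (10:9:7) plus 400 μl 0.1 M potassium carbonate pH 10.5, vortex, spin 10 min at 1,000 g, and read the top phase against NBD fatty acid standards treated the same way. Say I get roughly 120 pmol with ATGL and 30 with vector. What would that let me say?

Since substrate and product carry the same fluorophore, I'd first ask whether intact triacylglycerol could reach the top phase. Your extra 90 pmol would require about 10% of the input to cross over specifically in the ATGL tubes. A lipid with two oleoyl chains strongly prefers chloroform/heptane, whereas the short NBD fatty acid is ionised at pH 10.5 and favours aqueous methanol. Even if the entire vector signal were carryover, that would be only 3.4% of the input. With equal substrate and lysate protein, it should be similar in both groups and subtract out. The same applies to any hydrolysis during the brief alkaline extraction.

The calibration could also mislead if standards and samples differed in recovery or brightness, since NBD is sensitive to solvent and pH. Taking the standards through the same extraction covers both. Lysate might alter recovery slightly, but 100 μg of protein in that much solvent is unlikely to matter much, and it could not plausibly create a fourfold difference between matched lysates.

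You could say that expressing human ATGL increases hydrolysis of this substrate, giving about four times the vector signal. The net release is about 90 pmol per 100 μg in an hour, or 0.9 nmol per hour per mg of lysate protein. Only about 14% of the substrate has been converted, so serious depletion is unlikely, although you would need a time course to call it an initial rate. A no-lysate blank would tell you how much of the 30 pmol is endogenous lipase activity, and subtracting it could raise the fold change while leaving the net difference unchanged. The figure describes release of the labelled chain, since any oleate released goes unseen.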